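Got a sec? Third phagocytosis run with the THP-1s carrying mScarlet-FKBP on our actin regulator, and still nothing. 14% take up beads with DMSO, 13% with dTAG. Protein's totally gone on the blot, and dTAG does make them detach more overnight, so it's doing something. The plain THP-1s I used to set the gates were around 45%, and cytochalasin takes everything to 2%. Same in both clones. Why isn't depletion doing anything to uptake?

Your tagged cells are already defective without dTAG (14% versus 45%). Most likely the tag has compromised the protein's role in uptake, leaving little to lose, while sparing some adhesion function that may need less activity.

1. Blot untreated clones beside parental cells with an antibody against the protein itself. Low levels suggest the fusion is unstable or underexpressed, while normal levels point to tag interference. Either way, rebuild with just a flexible linker, FKBP and HA, since mScarlet's bulk is a likely but unproven cause. Enrich with a separate drug marker and check depletion by HA blot. If uptake without dTAG still falls short of parental, try the other terminus.
2. Cloning or poorer differentiation could also lower uptake, though two matching clones make chance less likely. Compare parental cells and an untagged clone, differentiated together, and check CD11b.

Before rebuilding, express the untagged protein in your clones. Restored uptake implicates the tag. If it isn't restored, knock out the gene in parental cells to see whether uptake needs it at all.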